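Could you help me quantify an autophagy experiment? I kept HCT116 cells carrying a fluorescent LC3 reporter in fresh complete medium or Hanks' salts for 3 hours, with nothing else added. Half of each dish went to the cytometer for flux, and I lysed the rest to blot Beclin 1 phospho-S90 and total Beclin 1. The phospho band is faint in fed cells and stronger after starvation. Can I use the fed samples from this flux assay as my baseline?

Divide phospho-S90 by total Beclin 1 in each lane, then divide each starved value by its matched fed value. Your fed samples are the right baseline.

Sharing samples with a flux assay becomes a concern when that assay uses bafilomycin A1. The customary 100 nM for 3 hours raises S90 phosphorylation even in complete medium. N-acetylcysteine prevents that rise, which tentatively implicates reactive oxygen species, and starvation signaling then has to be read from untreated lanes. You measured flux with a reporter and added no inhibitor, so all of your lanes already qualify. You have no need for an antioxidant control or a drug correction.

Proceed as you would for any phosphoprotein blot:

1. Use unsaturated exposures and subtract local background, making sure that the faint fed band is measurable.
2. Calculate the fold change within each independent experiment, and report its average and spread.
3. Present the cytometry alongside it as your measure of degradation.

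A reproducible increase can be reported as starvation-induced S90 phosphorylation.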